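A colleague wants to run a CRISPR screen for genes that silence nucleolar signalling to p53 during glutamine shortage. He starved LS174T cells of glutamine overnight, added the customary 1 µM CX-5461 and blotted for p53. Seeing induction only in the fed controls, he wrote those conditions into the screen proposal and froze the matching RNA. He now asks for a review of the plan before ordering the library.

Blots like these record the end of a chain: pre-rRNA runs low, spare uL5 and uL18 restrain MDM2, and p53 builds up. Under glutamine deprivation, 1 µM CX-5461 can fail at the first link, even though both proteins are still made. His screen assumes a later break that he has not demonstrated, and it could mostly recover modifiers of drug sensitivity.

He should delay the order and assay the frozen RNA by RT-qPCR for the 5′ external transcribed spacer. Next, he should precondition fresh cultures for 16 hours with and without glutamine, then compare eight-hour treatments spanning 1 to 10 µM against their respective vehicles. The upper dose can recover both precursor depletion and p53 accumulation, although the evidence is too narrow to guarantee it.

If precursor drops and p53 remains low, a screen for downstream suppressors has a basis. If neither responds, he still lacks an effective treatment. If both return, he should reconsider the premise, first using γH2AX, uL5/uL18 knockdown and a BMH-21 titration to distinguish nucleolar signalling from topoisomerase II effects.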